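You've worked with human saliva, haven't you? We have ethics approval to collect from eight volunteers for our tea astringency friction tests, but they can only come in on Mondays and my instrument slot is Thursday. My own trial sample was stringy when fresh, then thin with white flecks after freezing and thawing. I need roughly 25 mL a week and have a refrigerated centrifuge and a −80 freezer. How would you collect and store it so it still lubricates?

I haven't handled it myself, but I'd clarify it gently on Monday, snap-freeze small aliquots and keep them at −80 °C until Thursday. Your flecks were most likely aggregated mucins and other proteins, sometimes with calcium salts, which slow freezing encourages. Some stringiness will go regardless, but thin saliva can still lubricate well, because low-speed friction depends mainly on the adsorbed protein film.

Collect at the same time each morning, after at least an hour without food, tea, coffee, smoking or toothbrushing. Have volunteers rinse with water, wait ten minutes, then drool into tubes on ice. About 5 mL each, usually 10 to 20 minutes' worth, gives 40 mL and covers losses. Chewing Parafilm is quicker and gives more of the proline-rich proteins that bind tannins, but dilutes the mucins, so stick to one method. Avoid swabs and filters, which retain mucin.

Pool equal volumes and spin at about 2,000 g for ten minutes at 4 °C. Freeze the supernatant within the hour in single-use portions of 1 to 2 mL, using liquid nitrogen, dry ice or a metal block prechilled in your freezer. On Thursday, thaw each as needed in a 37 °C bath, just until melted, and invert gently. Don't vortex or refreeze, and if a few flecks remain, let them settle and pipette from above.

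Before committing, try to borrow an hour on the instrument one Monday to measure a fresh pool. On Thursday, compare portions kept frozen and at 4 °C. You want friction well below that of water, with a similar rise on adding a standard tea. If the refrigerated portion does better, use that, though bacteria and enzymes may make it less consistent. If neither works, ask about swapping slots or amending the approval for Thursday donors, since commercial mucin is a poor substitute for astringency work.

Run that standard tea every week and express results relative to it, so differences between pools don't look like differences between teas.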